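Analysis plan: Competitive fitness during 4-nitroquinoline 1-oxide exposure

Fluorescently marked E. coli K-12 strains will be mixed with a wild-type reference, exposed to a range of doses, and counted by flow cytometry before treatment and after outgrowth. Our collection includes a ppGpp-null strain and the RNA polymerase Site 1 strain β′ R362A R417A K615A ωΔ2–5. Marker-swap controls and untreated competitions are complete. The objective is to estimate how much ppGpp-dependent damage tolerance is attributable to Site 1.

The primary comparison will use a new allele, β′ K615A I619A D622A Q623A with intact ω. The existing allele, designed from low-resolution structures, mainly removes phosphate contacts and can greatly understate the site's role. More precise counting cannot correct for incomplete inactivation.

1. We will list base, sugar and phosphate contacts in the elongation complex and record which each allele retains. The new allele removes guanine packing (I619), pairing-edge recognition (D622 and Q623) and a backbone contact (K615).

2. No fitness result will be interpreted until binding loss is verified. Purified elongation complexes will be titrated against 0.1 µM radiolabeled ppGpp and spotted onto nitrocellulose. We will fit fraction bound = Bmax × C/(Kd + C), where C denotes complex concentration. We expect a wild-type Kd near 17 µM and pocket-mutant binding too weak to fit. Possible precipitation above 12.5 µM makes estimates approximate. The older allele will be included because its residual binding is unconfirmed.

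3. At each dose, we will calculate the change in log test-to-reference ratio, subtract the untreated change, and compare each mutant's deficit with the null's. The pocket mutant should approach the null. Evidence ranking the two alleles is only semiquantitative, so no fold difference is assumed.

4. Because the pocket-mutant polymerase elongates slightly faster and pauses less, we will also test it in the null background at doses leaving measurable survival. Added sensitivity would prevent us from attributing its whole deficit to lost binding.

5. We will confirm loss of ppGpp-enhanced pausing in single-round transcription, with preserved growth without amino acids and starvation-induced rRNA repression. The Site 2 mutant β′ N680A K681A should show impaired starvation responses but normal damage survival.

6. A supporting assay will measure lesion removal within 40 minutes of ultraviolet exposure, as differences largely close by one hour.

Additional targets will be proposed only if a gap persists between the validated mutant and the null.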